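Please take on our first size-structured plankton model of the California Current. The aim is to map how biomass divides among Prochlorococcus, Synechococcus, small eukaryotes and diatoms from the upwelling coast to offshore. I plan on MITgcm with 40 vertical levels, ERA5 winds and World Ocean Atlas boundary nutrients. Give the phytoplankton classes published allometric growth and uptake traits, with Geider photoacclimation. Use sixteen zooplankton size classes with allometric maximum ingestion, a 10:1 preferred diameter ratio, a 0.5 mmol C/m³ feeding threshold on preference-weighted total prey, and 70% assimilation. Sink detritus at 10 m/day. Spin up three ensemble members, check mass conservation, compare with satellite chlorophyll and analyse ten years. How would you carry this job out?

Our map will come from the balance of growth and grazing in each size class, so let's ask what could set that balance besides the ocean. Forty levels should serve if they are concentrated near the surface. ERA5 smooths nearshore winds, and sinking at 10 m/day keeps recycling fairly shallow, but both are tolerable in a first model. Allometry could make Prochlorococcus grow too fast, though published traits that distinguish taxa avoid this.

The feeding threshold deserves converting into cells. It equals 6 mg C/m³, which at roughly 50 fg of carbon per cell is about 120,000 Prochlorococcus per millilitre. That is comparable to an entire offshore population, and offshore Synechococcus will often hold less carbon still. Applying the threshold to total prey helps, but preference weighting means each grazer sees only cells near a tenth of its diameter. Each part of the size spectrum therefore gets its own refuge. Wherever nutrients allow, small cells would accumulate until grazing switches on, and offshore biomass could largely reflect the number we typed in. Our checks would not notice, since mass is still conserved, every member shares the bias and chlorophyll sums over groups.

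So let's ask what justifies giving all sixteen grazers one threshold when their ingestion rates scale with size. Equal protection need not be neutral, because the smallest cells are already the best nutrient competitors. How far that advantage reaches cannot be worked out on paper. What has been found in model experiments is that it can extend right into the upwelling zone, leaving cyanobacteria dominant and diatoms the scarcest group while chlorophyll looks reasonable. Retuning the common value does not bring diatoms back, and dropping the refuge can inflate chlorophyll severalfold. Coastal diatom dominance can emerge when the threshold rises with grazer size, probably because small prey stay cropped while large prey have room to build up. Support for that scaling is still limited, so we should test it here.

I would keep the rest of the setup and set each grazer's threshold to 0.012·V^0.27 mmol C/m³, with V in µm³, giving about 0.04 at 10² µm³ and 3 at 10⁹ µm³. Before the ten-year ensemble, we compare short runs using that coefficient, 0.025 and the shared threshold against regional group-resolved carbon, and use the coefficient that best captures the coast-to-offshore change.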